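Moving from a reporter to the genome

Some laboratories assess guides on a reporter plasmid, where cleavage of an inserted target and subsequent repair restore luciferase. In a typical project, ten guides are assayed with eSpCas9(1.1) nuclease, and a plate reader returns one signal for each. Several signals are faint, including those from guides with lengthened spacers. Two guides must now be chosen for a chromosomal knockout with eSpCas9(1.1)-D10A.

Neither a faint signal nor an unusual spacer length justifies exclusion. The reporter tests one guide driving two cutting domains, whereas paired nicking needs only HNH and supplies a partner. A dim guide can make an excellent pair, although this is known from few loci and must be checked locally. Test all opposite-strand, PAM-out combinations within roughly 100 bp directly in cells with the intended nickase, in three independent transfections. Rank them by background-subtracted knockout divided by transfected fraction, and eliminate only guides whose pairs are all clearly inferior.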